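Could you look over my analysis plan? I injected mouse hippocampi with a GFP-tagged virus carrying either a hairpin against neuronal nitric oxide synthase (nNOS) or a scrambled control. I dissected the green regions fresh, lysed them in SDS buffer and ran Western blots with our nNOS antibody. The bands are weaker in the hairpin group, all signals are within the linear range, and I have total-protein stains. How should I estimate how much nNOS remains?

Use ordinary densitometry. Weak nNOS signal can mislead in hippocampal sections fixed with 4% paraformaldehyde, where epitopes are probably masked and brief 1% fixation is advisable. Your samples went straight from fresh tissue into SDS, so no fixative could have hidden the protein.

Subtract background from each nNOS band and divide by that lane's total protein. Express each mouse's value as a percentage of the scrambled-control mean on the same blot, then compare groups with mice as replicates. Report this as nNOS remaining in the dissected region, which includes untransduced cells.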